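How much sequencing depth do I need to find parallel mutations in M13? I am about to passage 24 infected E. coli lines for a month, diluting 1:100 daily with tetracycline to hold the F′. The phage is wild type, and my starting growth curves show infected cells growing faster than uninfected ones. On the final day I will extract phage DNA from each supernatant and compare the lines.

Choosing a depth now assumes you will have phage to sequence, and most lines could end up yielding none. M13 is imperfectly inherited, and neither tetracycline nor that growth advantage ensures its survival. At each transfer, combine 196 µl of medium, 2 µl of culture and 2 µl of uninfected ancestor, freshly grown from frozen stock and diluted 1:100. At similar densities, that supplies about 1% new hosts. Every fifth passage and before extraction, spot each line's filtrate on an ancestral lawn, since lines can keep growing quickly after their phage disappears.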